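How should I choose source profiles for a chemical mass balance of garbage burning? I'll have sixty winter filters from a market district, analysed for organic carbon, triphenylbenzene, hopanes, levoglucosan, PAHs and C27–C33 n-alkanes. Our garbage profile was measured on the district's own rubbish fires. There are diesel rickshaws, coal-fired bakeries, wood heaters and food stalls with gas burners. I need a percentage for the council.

Most people would first worry about a borrowed garbage profile, but yours comes from the very fires you are studying.

The riskier decision is what to leave off the list, because the software can never question that choice. Whatever a rigid assumption cannot explain gets pushed into the numbers that are allowed to move. In animal tracking, a model that assumes Gaussian scatter can only explain a wild frame as a change of behaviour, so it invents switches.

Here the tempting assumption is that the gas burners contribute nothing, as they emit little carbon and have no tracer of their own. Yet they can supply plenty of benzo[ghi]perylene. A source poorer in that PAH probably has to grow a good deal to replace them, and the council would hear too high a figure for garbage.

Triphenylbenzene cannot prevent this, being just one weighted constraint among the PAHs and alkanes. Losing a gas source of 1–2% of organic carbon can lift garbage by roughly half and shrink the unapportioned share, with little change in R² or χ². The evidence for that size is thin, so measure your own. Include gas in the base run, then remove it alone and compare every source, watching for overpredicted triphenylbenzene. Report the base estimate with that sensitivity.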